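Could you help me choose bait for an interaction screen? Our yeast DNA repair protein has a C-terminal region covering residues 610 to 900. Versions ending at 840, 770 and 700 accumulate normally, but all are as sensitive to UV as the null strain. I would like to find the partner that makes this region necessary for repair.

First find out whether it is necessary. Each of your proteins retains a piece of the region, and a broken fold can disable the rest without lowering its abundance. Cutting further may bring repair back.

Check the predicted boundary, then end the protein at several nearby positions, such as 600, 610 and 620. Measure survival beside wild type and the null, at UV doses that reveal weak rescue. Reproducible rescue means repair can proceed without your proposed bait. If all fail despite normal abundance and evidence of folding, the screen is better justified.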